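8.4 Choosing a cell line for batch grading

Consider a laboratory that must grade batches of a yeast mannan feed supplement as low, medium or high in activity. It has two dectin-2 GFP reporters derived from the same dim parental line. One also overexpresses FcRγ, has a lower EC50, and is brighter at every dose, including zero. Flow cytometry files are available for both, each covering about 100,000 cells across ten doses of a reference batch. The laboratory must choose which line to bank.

Grading requires distinguishable responses, which neither brightness nor EC50 guarantees. The raised zero is the warning. Surplus adaptor probably lets dectin-2 report glycans native to the culture, and a partly activated, noisier population can carry less information about added ligand.

Because this explanation rests on limited evidence, verify it. Maintain cells for 48 hours with 25 mM mannose, 25 mM galactose or no added sugar, then measure after a 16-hour mock stimulation. Suppression by mannose alone supports self-recognition, provided an unrelated pathway remains responsive.

Base the choice on channel capacity. Bin the fluorescence and calculate

I = H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p.

Maximize I over the dose probabilities. Since sparse bins bias it upward, repeat at several sample sizes N and take the intercept against 1/N. Use a bin count at which estimates level off and permuted data yield nearly zero.

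Favor the line with greater capacity, even if it is dimmer. To explain the difference, compare the variance of the per-dose means, which measures signal, with the mean of the per-dose variances, which measures noise.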